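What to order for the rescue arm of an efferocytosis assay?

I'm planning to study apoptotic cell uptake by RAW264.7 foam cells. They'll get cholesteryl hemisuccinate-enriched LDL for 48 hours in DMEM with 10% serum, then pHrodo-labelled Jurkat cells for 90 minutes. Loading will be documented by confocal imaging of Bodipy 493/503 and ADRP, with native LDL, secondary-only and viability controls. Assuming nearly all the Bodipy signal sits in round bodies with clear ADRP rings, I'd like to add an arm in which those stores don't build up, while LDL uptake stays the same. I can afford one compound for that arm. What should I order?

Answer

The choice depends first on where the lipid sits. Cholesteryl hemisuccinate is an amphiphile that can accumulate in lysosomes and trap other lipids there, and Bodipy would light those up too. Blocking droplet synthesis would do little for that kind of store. Would ADRP rings exclude that possibility? ADRP normally coats cytosolic droplets, but a confocal ring only places the protein near the lipid, and none of your controls tests for a lysosomal membrane. Whether this misleads in practice can't be reasoned out, and the experimental evidence on it is limited. After hemisuccinate-enriched LDL, RAW264.7 cells can show convincing rings around lipid that appears to be mainly endolysosomal. The cause is unknown and results differ between labs, so check it in your own cells.

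Hold the order until you have stained one loading for LAMP-2 alongside Bodipy and ADRP, with acetylated LDL as a true droplet control. Draw intensity profiles across the bodies in single confocal slices. LAMP-2 peaks flanking the Bodipy core indicate an endolysosome, whatever ADRP shows. If most bodies lack them, an ACAT inhibitor is a reasonable purchase. If most have them, it risks leaving the stores untouched, and the arm needs rethinking around lysosomal clearance.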